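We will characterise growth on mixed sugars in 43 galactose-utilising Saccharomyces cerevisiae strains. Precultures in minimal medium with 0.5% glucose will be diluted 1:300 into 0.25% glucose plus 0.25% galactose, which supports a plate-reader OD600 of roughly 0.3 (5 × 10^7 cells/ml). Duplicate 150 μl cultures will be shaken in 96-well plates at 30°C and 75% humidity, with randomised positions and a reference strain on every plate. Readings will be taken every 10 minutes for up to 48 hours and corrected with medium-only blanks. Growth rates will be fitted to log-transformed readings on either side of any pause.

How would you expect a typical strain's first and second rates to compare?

The second growth rate will be measured in the densest part of the culture, where optical density could stop rising in proportion to cell number. That would make galactose growth look artificially slow. Here, though, the cultures finish at a plate-reader OD600 of about 0.3, through only about 4 mm of liquid. This is within or close to the linear range of ordinary readers, and the fitted interval will lie below that final value. Any compression should be small beside the expected difference between the sugars, so blank-corrected readings are adequate for this comparison.

A typical strain will use glucose first, because glucose keeps the GAL genes largely repressed. As glucose runs low, growth will slow or pause while the galactose transporter and Leloir pathway enzymes accumulate. It will then resume on galactose, which generally supports a lower sugar flux. With equal amounts of the two sugars, this second phase should cover roughly one doubling or a little more, lasting several hours and providing plenty of readings at 10-minute intervals.

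The first rate should therefore be clearly higher. As rough estimates, expect 0.3–0.45 per hour on glucose, corresponding to a doubling time of about 1.5–2.3 hours, and around half to three-quarters of that rate on galactose. Strains that induce their GAL genes early may show only a shoulder between the phases, while slower inducers will show a distinct plateau.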